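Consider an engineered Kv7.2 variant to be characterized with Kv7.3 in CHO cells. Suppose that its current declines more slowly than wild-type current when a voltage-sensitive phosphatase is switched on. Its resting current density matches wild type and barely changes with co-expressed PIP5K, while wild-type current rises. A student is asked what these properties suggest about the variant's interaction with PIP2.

The telling feature is a full-sized current that extra PIP2 synthesis hardly improves. Slow decay misleads when a channel starts low and catches up with PIP5K, as channels containing Kv7.2 A337T or A337G alongside wild-type subunits do in CHO cells. Those channels need more PIP2 despite their sluggish response. This variant, however, is already close to fully supplied at rest, which agrees with its resistance to depletion. The student should compare decay times in the customary way and conclude that the variant's behavior is consistent with tighter PIP2 binding.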